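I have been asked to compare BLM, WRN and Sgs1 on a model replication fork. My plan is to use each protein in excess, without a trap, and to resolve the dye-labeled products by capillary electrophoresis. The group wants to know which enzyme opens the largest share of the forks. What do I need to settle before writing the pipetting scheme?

Each product peak will come from a tube in which the protein met either DNA or ATP first, and the final yield can depend on that history. Yeast Hrq1 unwinds about twice as much short fork when preincubated with ATP and started with DNA as it does the usual way round. I can't assume that my three proteins share this behavior. But if just one does, starting everything with ATP could scramble my ranking, and I would wrongly call that enzyme feeble.

So I need six time courses per repeat. Each protein gets one preincubation with ATP and magnesium, started with fork, and one with fork and magnesium, started with ATP. Within a pair, I will match the batch, the final concentrations, and the duration and temperature of the wait. I will follow product as a fraction of total labeled DNA until it levels off.

Where ATP first doesn't help, I'll keep DNA first and check any low plateau for reannealing, dead protein or exhausted ATP. Where it does help, I'll take that yield and write the order beside it.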